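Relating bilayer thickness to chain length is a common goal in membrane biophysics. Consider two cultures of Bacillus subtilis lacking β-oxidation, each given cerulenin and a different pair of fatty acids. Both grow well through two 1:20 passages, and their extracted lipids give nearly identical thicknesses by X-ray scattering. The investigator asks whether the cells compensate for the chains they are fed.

That interpretation requires proof that the chains were replaced, since leftover native lipids could make both samples alike. Dilution predicts 0.25% remaining only if synthesis ceased at once. Adaptation and clearance may instead require five to eight passages, a provisional range that each laboratory must check. Repeat the growth, examining fatty acid methyl esters by GC/MS at each passage and confirming that cells given cerulenin alone fail to grow. Compare thicknesses only after unsupplied chains fall below a preset tolerance and both harvests have been profiled.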